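Can a sample pass its checks and still have been changed by its preparation? Apparently so. I've read that reloading the enzyme SOD1 with copper and zinc can give full metal content and activity while oxidizing its cysteines. That oxidation may explain why the reloaded protein won't aggregate, an effect easily ascribed to the metals themselves.

What I take from this is that added chemicals reach every vulnerable group, so confirming the intended change doesn't exclude others.

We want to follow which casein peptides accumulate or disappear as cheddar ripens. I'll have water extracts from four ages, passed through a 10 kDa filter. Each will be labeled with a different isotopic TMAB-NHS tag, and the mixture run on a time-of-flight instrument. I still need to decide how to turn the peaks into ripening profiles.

My extracts also undergo chemistry before comparison, and could change in more ways than I intend. Tagging is my metal loading, a correct tag count is my reassuring activity assay, and age is what would get the credit. A side reaction in the oldest sample's channel would look like breakdown during ripening, and one in the youngest like accumulation.

SOD1 would only have pointed me to cysteine. From peptidase assays, TMAB-NHS impurities are known to be capable of iodinating Tyr and His as well as cyanylating Cys. For cheese extracts and our lots, that remains a suspicion. I'll search for the iodinated and cyanylated forms, and build profiles only from peptides lacking all three residues, since even the unmodified peaks of the others may be depleted. I'll also split one extract four ways and label it with every tag. Only equal channels with negligible side products would persuade me to restore the excluded peptides.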